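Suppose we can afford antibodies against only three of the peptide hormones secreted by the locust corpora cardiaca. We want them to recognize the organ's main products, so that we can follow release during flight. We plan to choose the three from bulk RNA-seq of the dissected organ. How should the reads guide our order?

Sorting by transcripts per million (TPM) is customary, but it credits untranslated reads too. TPM is proportional to mean depth, (cC + uU)/(c + u), where c and u are coding and untranslated lengths, and C and U their depths. A long, deeply covered 3′ untranslated region therefore dominates, as in two ant venom genes that rank highly despite scarce peptide. Inspect your leaders' coverage. If U/C far exceeds that of similar transcripts, try ranking on C, aligned coding bases divided by c. That predictor is unproven, so measure the peptides before ordering antibodies.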